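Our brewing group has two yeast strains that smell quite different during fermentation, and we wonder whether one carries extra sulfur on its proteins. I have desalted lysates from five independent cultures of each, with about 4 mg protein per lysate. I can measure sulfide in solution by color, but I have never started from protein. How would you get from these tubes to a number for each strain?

You can compare their alkali-labile sulfur. The key is to heat the protein with nothing but base, SDS and zinc. Although making sulfide sounds like a task for ascorbate, no reductant is required, and including it in NaOH at 80 °C causes a steep loss of yield.

1. Prepare 50 µL aliquots containing 0.5 mg protein. A couple of milligrams risks overloading the assay. Start blanks and sulfide standards alongside them.
2. Make each alkaline with 100 µL of 0.4 M trisodium phosphate. Replicates agree better than with NaOH, while potassium phosphate sacrifices about a third of the yield.
3. Keep the protein soluble with 50 µL of 0.5 M SDS.
4. While the tubes are still unheated, introduce 15 µL of 10% zinc acetate. Most of the sulfide goes unrecovered if this waits until the end.
5. Seal and agitate at 95 °C for a full 45 minutes. Albumin is on its plateau from about 30 to 90 minutes, but try several times with your lysate.
6. Sediment the precipitate (8,000 g, 2.5 minutes) and wash with three changes of phosphate-buffered saline.
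7. Resuspend in 200 µL water and react for 30 minutes with 50 µL of 4 M HCl containing 70 mM N,N-dimethyl-p-phenylenediamine and 40 mM ferric chloride.
8. Clean up the dye by adding 50 mg NaCl, 500 µL acetonitrile and 21 µL of 5 M NaOH. Collect the upper layer, dry it and reconstitute in 25 mM HCl.
9. Convert absorbance at 663 nm to nanomoles using your standards, then divide by 0.5 mg for µmol/g.

Before trusting a strain difference, confirm that albumin reads approximately 270 µmol/g and that an albumin spike is recovered similarly from both lysates. Pretreatment with 50 mM TCEP for 30 minutes at 37 °C should erase most of the signal. That does not demonstrate extra sulfur in polysulfides, because TCEP also breaks disulfides, themselves a source of sulfide here. Settling that question takes a separate technique, such as mass spectrometry.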